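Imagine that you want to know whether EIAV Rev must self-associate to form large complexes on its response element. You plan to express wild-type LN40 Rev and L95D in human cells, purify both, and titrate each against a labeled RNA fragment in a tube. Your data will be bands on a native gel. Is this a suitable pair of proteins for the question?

Think about when L95D misleads us. In an export assay in human cells, it has lost nuclear localization as well as self-association, so it fails even on a short RNA that tolerates poor multimerization. That is where you would switch to E109K or add a nuclear localization signal.

Now look at where our reaction takes place. We pipette purified protein directly onto RNA. The human cells only manufacture the protein, and nuclear import has no role in whether the two molecules meet. Unmodified L95D is a perfectly good choice.

So run an ordinary gel shift. Measure the concentration of each protein, hold the RNA constant, and prepare matching dilution series in the same buffer. Include an RNA-only lane and use unlabeled competitors to assess specificity. Follow the disappearance of free RNA to judge binding, and the slower bands to judge assembly. If L95D binds the RNA but lacks the larger complexes that wild type forms, conclude that self-association contributes to building them.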